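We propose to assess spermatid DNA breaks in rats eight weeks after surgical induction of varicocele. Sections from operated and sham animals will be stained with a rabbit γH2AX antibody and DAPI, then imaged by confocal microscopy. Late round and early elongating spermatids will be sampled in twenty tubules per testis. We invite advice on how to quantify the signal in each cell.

Review: These nuclei are in close contact with another organelle. At separations below optical resolution, off-target label on one compartment is easily assigned to the other. Any antibody bound to the acrosome would thus exaggerate damage, and altered acrosomes could distort the comparison.

In mice, anti-γH2AX may cross-react with the developing acrosome, although evidence is sparse and labs disagree. In rats this is only a suspicion, and no-primary or sex-body controls cannot test it.

Please survey normal rat testis with peanut agglutinin, starting at about 5 µg/mL, in planes about 0.3 µm apart. Use the whole DAPI mask unless γH2AX follows the acrosome at that stage. If it does, subtract the acrosome with a margin for measured blur. Count foci in round cells and measure intensity in elongating cells, matching steps by rat criteria because normal remodeling also produces γH2AX.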